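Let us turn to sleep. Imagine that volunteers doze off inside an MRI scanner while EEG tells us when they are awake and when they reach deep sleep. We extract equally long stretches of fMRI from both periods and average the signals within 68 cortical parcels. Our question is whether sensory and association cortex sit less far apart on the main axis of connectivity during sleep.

Positions on that axis come from pruning each parcel's correlations, scoring similarity between parcels, and embedding those scores. Conventional pruning leaves about seven connections here, and normalized angle scoring flattens differences, so a shrinking range might escape you.

Decide in advance to lead with cosine at 10% density, then repeat with normalized angle at 10%, 50% and 90%. Alpha hardly matters, so use 0.5. Confirm that no graph splits apart, and contrast sleep with waking under matching settings. Cosine's advantage is unproven in people, so show every effect size and see whether their directions agree.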